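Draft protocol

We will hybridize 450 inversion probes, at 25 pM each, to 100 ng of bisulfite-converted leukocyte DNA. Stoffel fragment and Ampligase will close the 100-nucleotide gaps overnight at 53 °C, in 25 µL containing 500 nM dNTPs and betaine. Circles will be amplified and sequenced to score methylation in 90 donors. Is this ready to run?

Comments

Scarce template is the usual concern after conversion, but 100 ng is a suitable input.

I am less comfortable that a growth step is generously fed with no gentler comparison. Past an optimum, stronger growth often makes worse product. Thick water-attracting coatings can scar implants more than very short ones, probably because unchecked growth roughens them.

Here, empty or chimeric circles could dominate, wasting ninety samples. More dNTP can mean fewer inserts in this capture, whatever the polymerase's Km suggests. The cause is unsettled and other labs' results are mixed, so check first.

1. Make 5–50 nM dNTPs for 16 hours at 50 °C your starting point.
2. Pilot 5, 50 and 500 nM at both 50 and 53 °C.
3. Sequence, and choose by insert fraction and then target coverage.
4. Budget for only about half of an unbalanced panel being usable.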